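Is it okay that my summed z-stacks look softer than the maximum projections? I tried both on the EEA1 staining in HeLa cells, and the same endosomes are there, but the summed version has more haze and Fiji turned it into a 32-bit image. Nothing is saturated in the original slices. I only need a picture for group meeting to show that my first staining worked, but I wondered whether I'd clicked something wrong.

Yes, that's expected, and you haven't clicked anything wrong. A sum adds up every slice, including background and out-of-focus light, so it looks hazier. A maximum projection keeps only the brightest value at each position, which makes endosomes stand out. Fiji switches to 32-bit so that the summed values don't overflow.

Use the maximum projection for group meeting and label it as such. Adjust the brightness, add a scale bar, and save a copy as a PNG for your slide.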